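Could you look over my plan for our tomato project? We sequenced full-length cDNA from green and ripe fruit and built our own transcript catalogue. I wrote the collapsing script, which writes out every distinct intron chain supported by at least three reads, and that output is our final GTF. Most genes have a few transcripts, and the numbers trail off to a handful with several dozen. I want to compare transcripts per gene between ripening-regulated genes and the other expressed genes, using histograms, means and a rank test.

Your script writes out every supported intron chain, however many the gene already has, and that settles the main concern with this comparison. Trouble arises when an annotation pipeline retains only a set number of models per locus. Counts then halt at that number, and the genes sitting there have to be treated as lower bounds and set apart in all groups. You have no such rule, and your gradually fading tail agrees with that, so go ahead with the high-count genes included.

1. Count unique transcript IDs per gene in your GTF.
2. Take as your comparison group the nonsignificant genes that passed the same filters for the ripening test.
3. Draw both histograms over their whole range, and calculate ordinary means and medians.
4. Use a permutation Wilcoxon test, exchanging labels only among genes of similar expression. This matters because abundant genes reach your three-read threshold for minor isoforms more easily.

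Describe the outcome as a comparison of catalogued transcripts, since deeper sequencing or other tissues could reveal more.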